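D-serine is meant to show how long yeast survive with a molecule that resembles the nutrient L-serine but can't replace it. I read that at high doses it lengthens life too, though nobody knows why. Used as the only baseline, it hides part of L-serine's benefit. So removing a control's known activity needn't leave it inactive.

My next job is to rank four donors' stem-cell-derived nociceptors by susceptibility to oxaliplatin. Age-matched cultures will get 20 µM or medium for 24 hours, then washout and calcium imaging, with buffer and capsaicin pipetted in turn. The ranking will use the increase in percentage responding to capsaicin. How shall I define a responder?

I too have a comparator with the active ingredient removed, and any remaining activity will come off my effect. Buffer is my D-serine: it still moves liquid, which can excite treated neurons. A threshold built on those signals would miss capsaicin responders, and a highly susceptible donor could come last.

I'll use each well's buffer mean plus three SD, but only up to a fixed noise boundary. I'll set that before ranking, above pooled untreated buffer noise and below clear agonist responses, and hold imaging settings constant. For each donor, I'll also list separately the percentage of cells crossing that boundary on buffer alone.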